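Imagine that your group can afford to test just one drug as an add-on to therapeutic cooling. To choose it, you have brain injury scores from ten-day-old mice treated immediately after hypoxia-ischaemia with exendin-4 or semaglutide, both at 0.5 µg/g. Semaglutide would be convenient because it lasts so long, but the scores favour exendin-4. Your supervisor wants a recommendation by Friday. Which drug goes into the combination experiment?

Measure blood glucose in injured pups before you choose. Sample both drug groups and vehicle before the injection, then at half an hour, two hours and a day. Why? Because at this dose semaglutide can drive glucose down quickly, hold it there and kill some pups, whereas exendin-4 leaves it alone. An injured brain short of fuel fares worse. Your ranking may simply reflect which drug was overdosed.

So on Friday, bring the death counts and ask for another experiment. If glucose is low, feed 2 mg/g and measure again to see whether that was enough. Give single injections of vehicle, full-dose semaglutide or half-dose semaglutide, each with and without the sugar. Does the full dose now outperform supplemented vehicle? That points to hidden protection. Track temperature once pups are back with their mother, since a drug that cools them could look better than it is.

Then compare the candidates at their own tolerated doses. The evidence here is slim and comes from one strain, so if glucose holds steady, look at exposure, timing and power.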